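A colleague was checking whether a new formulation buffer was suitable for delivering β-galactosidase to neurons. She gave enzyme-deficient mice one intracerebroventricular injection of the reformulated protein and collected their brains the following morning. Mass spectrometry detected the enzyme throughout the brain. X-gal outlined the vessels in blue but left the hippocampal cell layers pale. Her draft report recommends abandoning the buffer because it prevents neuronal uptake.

The recommendation is premature, because even successful delivery can look like this the morning after injection. Activity is mainly perivascular through the first day and becomes visible in hippocampal neurons at around two days. Mass spectrometry shows that enzyme is in the tissue without showing that neurons have accumulated it. She should keep the buffer and dose, repeat with collection at 48 hours, and score neurons separately from vessels. Since the timing rests on limited evidence and formulation might shift it, a second group at 72 to 96 hours is sensible.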